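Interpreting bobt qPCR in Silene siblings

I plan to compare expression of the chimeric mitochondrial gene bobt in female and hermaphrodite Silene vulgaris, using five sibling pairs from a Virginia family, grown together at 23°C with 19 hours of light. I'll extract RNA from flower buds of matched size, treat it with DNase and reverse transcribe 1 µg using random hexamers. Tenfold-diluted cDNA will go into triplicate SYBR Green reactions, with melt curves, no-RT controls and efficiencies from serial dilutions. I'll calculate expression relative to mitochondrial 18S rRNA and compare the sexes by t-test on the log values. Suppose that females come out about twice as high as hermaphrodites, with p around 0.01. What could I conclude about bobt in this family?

If this result proved misleading despite clean controls, the first step to revisit would be normalization. Female buds lack developed, mitochondria-rich anthers, so they might contain less mitochondrial 18S rRNA, which melt curves and no-RT controls would not reveal. To create the whole effect, however, 18S would have to halve while bobt stayed constant. A simple difference in mitochondrial content should move both together, which is why a mitochondrial reference is appropriate. A selective twofold shift in this stable rRNA is less likely in matched buds from siblings grown together. With equal RNA inputs, it would also appear in the existing data as 18S amplifying about one cycle later in females.

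A second possibility follows from bobt being chimeric. Primers lying wholly within a segment shared with another mitochondrial gene could amplify both transcripts and still give one melt peak. An abundant, unchanged parent transcript would tend to hide a difference rather than create one, though, and confirming that the amplicon spans a bobt-specific junction settles the matter.

The reasonable conclusion is that bobt transcripts are about twice as abundant, relative to mitochondrial 18S, in female buds as in hermaphrodite buds of this family. Because maternal siblings normally share a mitochondrial genome, this is consistent with bobt being a cytoplasmic male sterility candidate whose transcript is lowered by a nuclear restorer. It remains an association, which does not establish that bobt causes sterility or that the pattern holds in other families.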